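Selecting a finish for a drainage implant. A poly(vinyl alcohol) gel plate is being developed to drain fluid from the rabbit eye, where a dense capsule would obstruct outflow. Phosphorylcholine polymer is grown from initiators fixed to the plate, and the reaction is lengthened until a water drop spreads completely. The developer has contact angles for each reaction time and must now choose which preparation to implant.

Falling contact angles arise as hydrated polymer accumulates, and roughness can lower them further on a wettable surface. Selecting the lowest angle therefore tends to select the most overgrown coating. A brush micrometres thick can roughen a gel severalfold and provoke a capsule several times thicker than the bare material would.

The developer should instead fix chain length by adding free, sacrificial initiator. The number of repeat units is approximately the fractional conversion multiplied by the ratio of monomer to free initiator. For the target of about ten, use 500 mM monomer with 50 mM free initiator and run to high conversion.

This brush is only nanometres thick and hardly alters wetting, so its presence is established by surface phosphorus. Coated and bare plates are then scanned on an optical profiler at the same settings. An acceptable plate is no rougher than the bare one, while a severalfold increase calls for more free initiator.

Roughness has not been proved to be the cause, and experience is confined to the mouse abdomen. Capsules in the eye must be checked against those on uncoated plates.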